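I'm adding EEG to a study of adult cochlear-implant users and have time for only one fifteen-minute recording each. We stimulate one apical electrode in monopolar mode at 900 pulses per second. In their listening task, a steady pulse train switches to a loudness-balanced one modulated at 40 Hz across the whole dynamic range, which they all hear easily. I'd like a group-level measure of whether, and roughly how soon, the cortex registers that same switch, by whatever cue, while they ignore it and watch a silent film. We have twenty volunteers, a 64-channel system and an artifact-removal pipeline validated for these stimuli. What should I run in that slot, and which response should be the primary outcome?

Start with what you want to know. The event of interest is a switch within ongoing stimulation, the listeners are ignoring it, and you want both evidence of cortical registration and an approximate time. That calls for a response locked to the moment of change.

The 40 Hz modulation makes a steady-state response tempting. However, that would tell you how well neurons follow the envelope once it is running, and its phase delay would not directly time the registration of the switch. Mismatch negativity is also passive, but it spends most of your fifteen minutes on standards. The cortical change complex, an N1 followed by a P2, gets a useful trial from every switch.

Now consider what might mislead us. A residual loudness difference, or the first excursion in current, could evoke the response. That would matter if you were isolating modulation sensitivity, but you accept any cue. A weak response is possible, although an easily heard, full-depth change in twenty people is a favourable case. Monopolar stimulation produces a large artifact that changes at the switch, but your pipeline is validated for these stimuli, so I see no reason to redesign them or spend recording time on extra controls.

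Adaptation deserves some room, because closely spaced changes shrink cortical responses. About two seconds of steady stimulation followed by one second of modulation is a reasonable compromise. Fourteen minutes then gives roughly 280 forward switches, enough to tolerate ordinary trial rejection.

I would run that single continuous alternation during the film, using each person's balanced levels and slightly jittering the steady duration. Make the electrically evoked change complex your primary outcome, measured as frontocentral N1 to P2 amplitude in prespecified windows, and keep the return switches out of that average. Report N1 latency as the rough timing, expecting about 100 to 150 milliseconds, with registration beginning somewhat before that peak. I am confident this is the right measure and fairly confident you will see a clear group response.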